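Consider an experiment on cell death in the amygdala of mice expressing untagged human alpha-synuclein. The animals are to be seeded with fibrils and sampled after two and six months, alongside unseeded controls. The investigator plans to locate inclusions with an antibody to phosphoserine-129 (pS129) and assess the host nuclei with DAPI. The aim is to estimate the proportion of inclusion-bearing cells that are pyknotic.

A single marker cannot reveal the inclusions it misses. In seeded cortex strongly overexpressing A53T synuclein-GFP, occasional inclusions can lack pS129, often in pyknotic cells. An untagged amygdala model may behave differently, but the precaution is cheap.

Add a phosphorylation-independent synuclein antibody. Set thresholds on unseeded controls, identify compact inclusions in that channel blind to pS129, and then score pS129 and nuclei. Compare each animal's pyknotic fraction with and without requiring pS129. Test negative objects with a spectrally separate amyloid dye and inspect them for engulfment.

Record host identity with NeuN, GFAP and Iba1. In the cortical GFP model, astrocytes hold most late inclusions, and inclusion-bearing non-neuronal cells far outlive neurons. Because fixed tissue omits cleared cells, a low pooled fraction can hide substantial neuronal loss.

Present both estimates by cell type and time, listing unconfirmed objects separately. Keep the pS129 definition if they agree. If dye-binding, unengulfed negatives raise the estimate, try the broader antibody as the defining marker.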